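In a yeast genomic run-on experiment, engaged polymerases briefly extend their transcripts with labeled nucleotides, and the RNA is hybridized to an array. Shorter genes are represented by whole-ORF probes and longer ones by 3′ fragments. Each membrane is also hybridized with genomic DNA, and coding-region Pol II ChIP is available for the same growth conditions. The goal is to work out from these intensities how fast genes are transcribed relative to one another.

At uniform elongation speed, transcription rate is proportional to active polymerase density. A spot reports that density multiplied by probe response and by a labeling factor.

Genomic DNA measures probe response, but it never undergoes run-on labeling. That labeling is skewed toward 3′ ends, possibly because polymerases advance during the reaction, so its effect depends on ORF length L and probe position. After division by DNA, we therefore have:

log2 signal = log2 rate + artifact(L, probe design) + constant

The artifact includes both a jump between designs and a smooth decline within them. Removing only the jump still ranks short genes too high.

ChIP lacks the labeling step and declines only slightly with length. If its trend is real, then on a common scale, the run-on curve contains biology plus artifact and the ChIP curve contains biology alone. Their difference estimates the artifact, which gives the procedure.

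1. Divide run-on by same-membrane genomic DNA, normalize, and average replicates. Do not also divide by length, since probe size is already accounted for.
2. Take log2 of both assays and compute z-scores over shared genes. Retain the run-on log2 mean and SD.
3. Separate genes by probe design, since each samples the label differently.
4. Within each class, fit each assay's z-scores against L by lowess. Begin with a 20% span and widen it if noisy.
5. Set bias(L) = run-on curve − ChIP curve. Subtracting curves preserves individual differences, which matters because ChIP also counts inactive polymerases.
6. Compute corrected log2 rate = (run-on z − bias(L)) × SD + mean, then back-transform and rank.

The fold distortion is 2^(bias × SD), so matching curves require no correction. Support is limited to one yeast platform, and the correction's own benefit has not been isolated. Verify that the new trend follows ChIP without an extra boundary jump, and compare Spearman correlations with independent Pol II occupancy and H3K36me3 before and after. Double-stranded probes will still include antisense transcription.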